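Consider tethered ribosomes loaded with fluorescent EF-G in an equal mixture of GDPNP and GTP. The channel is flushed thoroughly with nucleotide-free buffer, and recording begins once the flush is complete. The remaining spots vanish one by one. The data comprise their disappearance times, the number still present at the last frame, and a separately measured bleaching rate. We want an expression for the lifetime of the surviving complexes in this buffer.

When both nucleotides remain in solution, GTP rescue and analog rebinding can make the lifetime depend on their ratio. The flush removes both routes, so ordinary decay analysis applies.

Independent departure and bleaching give survival S(t) = exp(−kt), with k = koff + kbleach. Each disappearance contributes k·exp(−kt) to the likelihood, and each final survivor contributes exp(−kt). For n disappearances and total observed time T across all spots, ln L = n ln k − kT, which peaks at k = n/T. Hence τ = 1/(n/T − kbleach). Check that log survival is linear, and report τ for nucleotide-free buffer.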